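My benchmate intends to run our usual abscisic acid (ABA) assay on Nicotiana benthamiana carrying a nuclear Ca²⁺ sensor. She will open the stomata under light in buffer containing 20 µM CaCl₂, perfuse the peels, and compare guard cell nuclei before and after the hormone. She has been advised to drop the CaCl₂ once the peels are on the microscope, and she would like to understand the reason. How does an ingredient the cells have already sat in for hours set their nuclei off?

The mechanism is unsettled. The calcium could trigger the activity itself, or it could permit activity that something else starts. The effect, however, is clear in perfused Arabidopsis peels. Guard cell nuclei show Ca²⁺ fluctuations in buffer with 20 µM CaCl₂ before any hormone is given. Leaving it out largely prevents them, with no chelator, and fluctuations still follow ABA.

The weak point in a routine run is therefore the period before treatment. Its mean fluorescence supplies F₀ in (F − F₀)/F₀, so activity there distorts the whole trace, and later peaks cannot simply be assigned to ABA.

Since this is established in Arabidopsis, she should treat buffer calcium as a possible source of background in N. benthamiana. Have her open the stomata in complete buffer, image matched peels for 45 min with and without the 20 µM CaCl₂, and finish with 100 mM CaCl₂ to confirm that the sensor responds. If her plants behave like Arabidopsis, the peels without added calcium will be quieter, and she should record her assay baselines in that solution.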